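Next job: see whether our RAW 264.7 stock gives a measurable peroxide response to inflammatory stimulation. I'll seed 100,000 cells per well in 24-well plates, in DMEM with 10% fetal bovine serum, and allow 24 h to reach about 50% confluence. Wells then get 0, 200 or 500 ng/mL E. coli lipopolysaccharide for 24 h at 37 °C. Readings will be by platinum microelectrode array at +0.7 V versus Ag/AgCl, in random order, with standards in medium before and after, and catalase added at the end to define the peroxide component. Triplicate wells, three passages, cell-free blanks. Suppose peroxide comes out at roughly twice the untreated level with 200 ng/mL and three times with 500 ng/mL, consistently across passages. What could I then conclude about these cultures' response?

By the time you read them, stimulated wells will differ from controls in more than peroxide. Lipopolysaccharide induces nitric oxide production and nitrite accumulation, and both can contribute current on platinum at +0.7 V. Fresh-medium standards and cell-free blanks would not cancel that, but your within-well catalase subtraction largely does. Nitrite remains after the peroxide is destroyed, and although catalase can bind some nitric oxide, that is unlikely to dominate a prompt, sustained drop in current. Spent medium could also alter electrode sensitivity, but modest acidification is unlikely to double or triple it, and your bracketing standards check for drift.

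Cell number may differ too, since these doses can slow RAW 264.7 proliferation and kill some cells over 24 hours. Fewer producers would generally make you underestimate the response per cell. For cell loss to create the increase, reduced peroxide clearance or release from dying cells would have to outweigh that lost production severalfold. This would take extensive damage, which is unlikely at these doses and would be obvious under the microscope.

You could conclude that your stock gives a measurable, reproducible response, with extracellular peroxide about twofold and threefold higher after 24 hours at 200 and 500 ng/mL. That answers your question. The readings reflect the balance of production and removal at that moment, since cells, serum and any pyruvate in the DMEM consume peroxide. They are not cumulative output, and expressing the response per cell would require viable counts.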